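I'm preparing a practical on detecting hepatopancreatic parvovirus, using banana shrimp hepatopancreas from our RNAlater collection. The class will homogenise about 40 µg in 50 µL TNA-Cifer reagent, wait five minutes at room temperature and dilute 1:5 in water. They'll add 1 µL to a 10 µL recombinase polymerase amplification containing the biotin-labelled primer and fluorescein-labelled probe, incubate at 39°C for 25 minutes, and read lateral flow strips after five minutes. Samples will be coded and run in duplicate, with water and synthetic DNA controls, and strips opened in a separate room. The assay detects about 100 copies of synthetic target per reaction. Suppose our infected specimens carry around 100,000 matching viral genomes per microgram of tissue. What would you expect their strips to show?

The extract goes in unpurified, and hepatopancreas is rich in digestive enzymes and lipids, so my first thought is how much of it reaches the reaction. Forty micrograms in 50 µL is 0.8 µg/µL, and the 1:5 dilution brings that to 0.16 µg in the microlitre you add. That is very little tissue. At 100,000 genomes per microgram, it still supplies about 16,000 copies if release is complete, or 160 times your detection limit.

Could carryover wipe out that margin? The extraction reagent ends up diluted fiftyfold, to about 2% of the reaction, and it is intended for use without purification. Even a volume of RNAlater equal to the tissue would be diluted roughly 60,000-fold, leaving negligible salt. Recombinase polymerase amplification generally tolerates crude extracts well, and the strip sees these substances at the same concentration or lower. Poor release and inhibition together would have to cost you more than 99% of the effective target to push a sample below the limit. Even with only 10% recovery you would have around 1,600 copies, so I don't see inhibition changing the readout.

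I'd expect the infected specimens to be clearly positive in both duplicates, with a test line and a control line visible at five minutes. The synthetic DNA should also give both lines, and water should give only the control line. The preparation should work for the class as you've planned it.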